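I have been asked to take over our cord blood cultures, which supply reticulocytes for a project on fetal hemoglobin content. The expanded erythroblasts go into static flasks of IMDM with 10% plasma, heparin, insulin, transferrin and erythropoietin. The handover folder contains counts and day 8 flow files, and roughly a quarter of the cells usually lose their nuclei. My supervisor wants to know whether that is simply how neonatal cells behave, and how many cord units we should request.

I cannot call this a neonatal trait yet, because every flask shared one base. IMDM differs from blood in its nutrients and salts, and 10% plasma does not compensate. Human plasma-like medium (HPLM) can roughly double day 8 enucleation while also giving more cells. It supports cord erythroblasts, but the size of its advantage rests on limited evidence from adult cells, so I need my own comparison.

1. I will split erythroblasts from at least three cord donors between IMDM and HPLM, with identical density, supplements and feeding.
2. Both bases will get 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. I should not economize with 1% serum, which sustains growth but lowers enucleation. Insulin and heparin can go, although any flask kept on our old plasma recipe needs 4 U/mL heparin against clotting.
3. I will refresh the medium on days 3 and 6. Erythropoietin can stop after day 3, while serum and transferrin must stay through day 6.
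4. On day 8, I will count viable cells, leaving out extruded nuclei under about 7 µm. I will score CD235a-positive, DRAQ5-negative cells as enucleated and check cytospins.
5. For each flask, I will calculate yield as viable count × enucleated fraction ÷ cells seeded.

That yield will decide both the medium and the number of units. Waiting longer for a better percentage could mislead me, since the percentage keeps climbing after cell numbers level off around days 6–8.

For now, I will tell my supervisor that our figure describes IMDM on day 8 and that the base is probably holding it down. I will leave the expansion stage alone, since a benefit from HPLM there is unproven.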